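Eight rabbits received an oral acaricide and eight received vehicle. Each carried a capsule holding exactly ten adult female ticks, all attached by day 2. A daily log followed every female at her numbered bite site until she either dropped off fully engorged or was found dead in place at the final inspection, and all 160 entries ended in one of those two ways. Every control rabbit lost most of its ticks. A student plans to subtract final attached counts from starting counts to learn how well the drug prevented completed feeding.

**Question 1. When does a fall in attached ticks misrepresent completed feeding, and does that apply to these rabbits?**

It misleads when ticks can feed unseen or when newly visible ticks replace those that have left. Both happen with tiny larvae on rodents, where subtraction tends to make a systemic drug look better than it is. Efficacy must then come from replete larvae collected from each host.

Here, every female was followed individually to a known outcome. None was hidden, none joined the count late, and every departure was a completed meal. Dead females appear in both counts and cancel out. The difference therefore equals the number that fed fully, so the student can go ahead.

**Question 2. How should the student calculate and report the result?**

1. For each rabbit, subtract the final attached count, including dead females, from ten.
2. Average these differences across the controls to obtain C and across the treated rabbits to obtain T. Ticks fed successfully on every control, so the comparison is usable.
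3. Calculate percent efficacy as 100 × (C − T) / C.
4. Base the uncertainty on eight rabbits per group, because ticks on one animal share its drug exposure.
5. List each rabbit's value and state how many treated rabbits allowed any female to finish. If plasma concentrations are available, show them alongside, since one poorly dosed animal could account for all the successful ticks.

**Question 3. What can the student conclude from that percentage?**

It estimates the reduction in completed blood meals by adult females confined on rabbits at this dose and interval. It needs no adjustment for missed feeders. It does not show whether the fed females will survive and lay viable eggs, which would require keeping them longer, and it does not establish how the drug will perform in the field.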